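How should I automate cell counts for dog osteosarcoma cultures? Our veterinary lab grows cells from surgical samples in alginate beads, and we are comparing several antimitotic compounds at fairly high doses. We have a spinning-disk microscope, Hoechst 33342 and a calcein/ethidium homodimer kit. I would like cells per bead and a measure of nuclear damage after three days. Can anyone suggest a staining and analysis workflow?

The standard pipeline finds nuclei and calls each one a cell, but your drugs may disrupt the very signal it depends on. With a compound like FDI-6, something like half the cells can lack a visible nucleus while mostly remaining ethidium-negative. They vanish from your table, and cells with broken nuclei may appear several times. Build your objects from the whole-cell stain instead.

1. Give live beads 30 minutes with 2 µM calcein-AM plus 4 µM ethidium homodimer-1. Include Hoechst at 5 µg/mL during the last 8 minutes. Take full stacks, with transmitted light to catch faint bodies.
2. Detect bodies directly in calcein, with no nuclear seeds. This is the essential change. Include ethidium-positive dead cells, mark anything visible only in transmitted light, and skip roundness filtering, since damaged cells can be spindly.
3. Make each body one record. Call unsplittable clumps colonies and report their number and size separately, without estimating their cells from nuclei.
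4. Detect DNA on its own and assign the pieces to enclosing bodies. Save fragment number, summed nuclear size and a label of intact, fragmented or undetectable. Bodies with no nucleus stay in, with nuclear size and shape set to missing.
5. Base thresholds on background and depth-matched vehicle cells. Look at treated beads before setting a minimum object size, or you may discard shrunken nuclei.
6. Per bead, export total cells, the fragmented fraction and f = cells with undetectable nuclei / total cells. Show f with every nuclear measurement, since those describe just 1 − f of your cells.

Have someone count bodies blind in each condition, and make sure vehicle f is close to zero. Scroll through stacks for nuclei in other planes, and check dye-free treated beads for drug fluorescence. A blank Hoechst channel could reflect quenching, uptake or efflux, so follow up on fixed samples with a different DNA dye or lamin antibody. Calcein positivity does not prove the ability to divide, either.

My rough figure comes from a single drug at high dose and may not transfer to dog cells. If a pilot shows one nucleus in almost every body with every treatment, simply count nuclei.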